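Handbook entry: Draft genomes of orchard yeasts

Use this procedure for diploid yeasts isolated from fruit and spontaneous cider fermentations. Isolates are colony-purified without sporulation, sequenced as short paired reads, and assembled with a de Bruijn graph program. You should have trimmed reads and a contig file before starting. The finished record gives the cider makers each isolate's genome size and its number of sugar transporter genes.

These isolates were never sporulated, so both chromosome sets remain and may differ by 1% or more. Their assemblies can shatter, gaining about half their length in redundant pieces while losing genes, which makes direct counting unsafe.

1. Obtain haploid size and heterozygosity from read k-mers, because these estimates are independent of assembly.
2. Assemble at several closely spaced settings, because failure can be abrupt. The evidence comes from outside yeast, so assume no setting is safe.
3. Sum contigs above 200 bp and above 1 kb. A steep drop is a warning, and filtering repairs nothing.
4. Always map the reads back, deduplicate, call variants, and compute SNPs per base. Separated alleles attract their own reads, so a low rate in an oversized assembly reveals expansion. Keep the contiguous assembly closest to step 1.
5. Compare transporter regions with their matches in that assembly, and with its single-copy genes for depth and SNP rate. Longer, shallower, less variable regions suggest false copies. Shorter, deeper, more variable ones suggest merged genes. Resolve either before reporting counts.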